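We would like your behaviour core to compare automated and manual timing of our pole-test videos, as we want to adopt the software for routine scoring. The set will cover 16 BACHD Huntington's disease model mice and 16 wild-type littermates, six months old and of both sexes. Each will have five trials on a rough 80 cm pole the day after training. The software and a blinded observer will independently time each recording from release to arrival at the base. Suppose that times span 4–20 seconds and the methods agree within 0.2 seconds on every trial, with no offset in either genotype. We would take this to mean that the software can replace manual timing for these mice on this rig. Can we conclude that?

I need to know whether the software could time one kind of mouse well and another badly. BACHD mice tend to be heavier and may turn awkwardly, pause or slide, any of which could confuse detection of release or arrival. But the comparison includes both genotypes and both sexes, and the supposed agreement holds on every trial, with no offset in either genotype. A tracking problem of any consequence in these recordings would have appeared as a disagreement.

Could the methods agree for the wrong reason? The observer is blinded and works independently, so isn't following the software. Both use the same video and would share any frame-rate error, but that would affect manual scoring equally and has no bearing on replacing it. Likewise, weight or motivation could influence descent time, which matters for interpreting a genotype effect but not for choosing who times it.

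Next I'll check the size of the error. A 0.2 second discrepancy is 5% of the fastest trial and 1% of the slowest, and is comparable to human reaction time. It is also the worst case, and with no offset, averaging five trials should shrink it further.

Is the set large enough? There are 160 recordings, although they cluster within 32 animals. That can't exclude a rare future failure, but it covers the intended mice across a fivefold range of times without a single bad result. Because agreement is judged trial by trial, no large errors can be hiding behind a good average or correlation.

Finally, the claim is confined to these mice on this rig, and the interval being replaced is the one tested, from release to arrival at the base. If the results come out as described, I'm satisfied that the software can replace manual timing, and I would run the comparison as planned.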